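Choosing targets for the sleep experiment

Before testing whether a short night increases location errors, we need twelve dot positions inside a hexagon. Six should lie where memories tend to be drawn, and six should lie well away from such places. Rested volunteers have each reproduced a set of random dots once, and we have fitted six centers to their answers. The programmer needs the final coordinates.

1. Map the hexagon before selecting coordinates. Six fitted centers may miss attracting regions, so a supposedly distant control could sit inside one. Assigning a center to every vertex carries the same risk.
2. Seed about 500 chains uniformly, using rested volunteers and the planned exposure, because viewing time changes the map.
3. Make each reproduction the target for a person new to that chain. Repeat about 20 times, and further if positions are still redistributing, to build up faint shared biases.
4. Smooth the last positions with a Gaussian width of 0.025 of image size. Expect uneven, sometimes elongated regions toward the outline.
5. Repeat with other widths and separate halves of the chains, so that target selection does not rest on accidental peaks.
6. Verify that nearby errors share a direction above chance, since precise but unbiased responses also pile up.
7. Place attractor targets in stable peaks and controls in consistently sparse areas. These labels describe the rested group and may not hold for every individual.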